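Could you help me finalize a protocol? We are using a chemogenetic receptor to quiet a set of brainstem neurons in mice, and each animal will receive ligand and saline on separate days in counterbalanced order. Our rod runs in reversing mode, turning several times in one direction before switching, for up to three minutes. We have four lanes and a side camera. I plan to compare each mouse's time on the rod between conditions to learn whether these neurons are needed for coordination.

Quieting these neurons might reduce clinging, which would shorten time on the rod even with normal stepping. Ending trials when a mouse first rides around would hide that effect.

Film every trial through to the fall or limit. Record total time, the first full passive rotation and the rotation count. Divide each trial at that first rotation, counting rotation-free trials entirely as walking, and compare both portions within animals. If ligand shortens walking, impaired coordination is plausible. If it shortens only the later portion and reduces rotations, investigate grip, tone and motivation.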